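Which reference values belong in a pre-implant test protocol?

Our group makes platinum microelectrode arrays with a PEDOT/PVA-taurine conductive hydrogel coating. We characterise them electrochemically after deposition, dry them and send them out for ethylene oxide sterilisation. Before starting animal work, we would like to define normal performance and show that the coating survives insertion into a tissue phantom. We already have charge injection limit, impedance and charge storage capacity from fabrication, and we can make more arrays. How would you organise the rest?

Build the protocol around the charge injection limit (CIL) measured after sterilisation and rehydration. Expect it to be below your fabrication value, though still well above bare platinum. Keeping the earlier number could overstate safe charge and make a harmless insertion look damaging. Charge storage capacity is no shortcut, as it may initially hold steady while CIL falls.

1. Give a new set of coated arrays 24 hours in buffered saline, then collect all three of your measurements.

2. Obtain CIL with charge-balanced biphasic pulses at one fixed phase width, for example 100 microseconds. Take the voltage at the close of the cathodic phase and subtract the instantaneous access step. Find the current I that brings this to −0.6 V versus Ag/AgCl. Then CIL = I × phase width / geometric area.

3. Put those same arrays through drying, ethylene oxide and aeration. Let them rehydrate completely and repeat everything with unchanged settings. This is the step that matters most. Alongside them, run controls that are dried and rehydrated without sterilisation.

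4. Take the mean across sites for each array and work out its after-to-before ratio. Define normal performance and tolerances from the sterilised results.

5. Advance test arrays into 0.6% agarose at 2–6 mm/s. Measure them in place and once removed, judging both against the sterilised reference. CIL should move little.

6. Look for lifting or missing coating, which good electrical readings cannot rule out. A pass in agarose does not guarantee survival in tissue. Favour a low-swelling formulation, implant it dry and avoid inserting it twice.

7. Once an array is implanted, check polarisation at the pulse width you will really use, since saline limits do not transfer to tissue.

The expected drop rests on little data, and its mechanism is unproven. There is no accepted multiplier to apply, so repeat the paired measurements whenever you change the coating or the sterilisation method.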